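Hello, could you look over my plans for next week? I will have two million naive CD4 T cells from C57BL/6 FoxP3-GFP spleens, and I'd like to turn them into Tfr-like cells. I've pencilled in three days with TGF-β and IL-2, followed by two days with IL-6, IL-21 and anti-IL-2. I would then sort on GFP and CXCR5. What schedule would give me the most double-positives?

TGF-β present at activation induces both FoxP3 and CXCR5 in naive mouse cells, with their own IL-2 striking the right balance. Your first stage's added IL-2 would restrain CXCR5, and your second stage would drain FoxP3.

Instead, divide the cells among 50 flat-bottom wells coated with anti-CD3 and anti-CD28 (2 µg/mL each), at 4×10⁴ per 200 µL. Include only TGF-β (initially 5 ng/mL) and antibodies against IFN-γ and IL-4 (initially 10 µg/mL each) as you seed. Sort straight from those wells at 3.5 days, when roughly 40% or more should be double-positive.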